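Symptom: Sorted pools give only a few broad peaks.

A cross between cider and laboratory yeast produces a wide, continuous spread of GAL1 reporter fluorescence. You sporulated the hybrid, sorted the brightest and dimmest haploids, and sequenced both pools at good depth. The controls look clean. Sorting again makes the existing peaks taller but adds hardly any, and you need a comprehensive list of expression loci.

Likely cause: Linked alleles with opposite effects may be cancelling. One meiosis seldom separates close neighbors, so every sort acts mainly on their sum. An equal and opposite pair recombining 5% of the time shows just a tenth of its true effect. Three meioses raise that to nearly a fifth and improve resolution.

Remedy: Add recombination before any selection.

1. Return to the hybrid and sporulate it. Avoid starting from sorted pools, which may have lost useful alleles.
2. Complete two more cycles of spore isolation, random bulk mating and sporulation. Keep numbers high and apply no selection. This is the step that matters most.
3. Recover more than a million haploids of a single mating type.
4. Correct fluorescence for cell size, and collect roughly 100,000 cells each from the top and bottom 5%.
5. If the schedule allows, sort each pool twice more in the same direction, with about 20 hours of regrowth each time. Never trade a meiosis for these sorts.
6. Sequence the pools, along with controls from before and after a fluorescence-blind sort.
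7. For every variant, compute G = 2Σ O ln(O/E), where O and E are the observed and expected allele-by-pool counts. Sign G by the frequency difference so that adjacent opposing peaks do not merge. Apply tricube smoothing over about 40 kb, and call peaks and troughs.
8. Start with an absolute cutoff between 5 and 10. Adjust it until control calls divided by experimental calls gives an acceptable false discovery rate.

Verification: This remedy has a mixed record across labs, and support for cancellation is indirect. See whether your old peaks split and flat regions yield opposite-signed neighbors. Confirm that overlap with an independent replicate exceeds overlap with permuted positions. Three meioses is not a proven optimum, and little will change if a few large, unlinked loci explain the trait.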